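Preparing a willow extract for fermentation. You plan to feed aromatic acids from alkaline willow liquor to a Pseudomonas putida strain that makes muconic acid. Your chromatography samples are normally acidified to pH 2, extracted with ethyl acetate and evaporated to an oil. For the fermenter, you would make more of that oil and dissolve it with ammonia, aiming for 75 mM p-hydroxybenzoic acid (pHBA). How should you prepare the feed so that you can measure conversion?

Check the salt load before filling the fermenter. Every extracted acid consumes base, so a pHBA assay cannot tell you how much ammonium you are feeding. Poplar oil prepared this way can carry about four ammonium ions per pHBA, against one for pure substrate, and concentrated feed can convert poorly. Ammonium or co-extracted organics may be responsible. The evidence is thin and concerns one Novosphingobium strain, so treat this as a risk to test with willow and Pseudomonas.

Record the base used, assay pHBA and calculate their molar ratio. Track absolute ammonium too, including the medium and pH control. Try several dilutions beside pure pHBA. The rough warning level of 100 mM ammonium belongs to Novosphingobium, and your strain may differ.

If you need the cause, compare buffered cultures given extract, pure pHBA, and pure pHBA with matched ammonium salt, all below 20 mM pHBA. If extract and salt control fail alike, reduce ammonium. If only extract fails, target organic inhibitors.

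An alternative workup brings the ratio near one for poplar heated in 1 M NaOH and then at pH 2 with sulfuric acid, each for one hour at 121 °C.

1. Adjust to pH 5.5 with 1 M NaOH and extract with ethyl acetate.
2. Back-extract 1500–1700 mL of solvent 20 times with 200 mL of water, maintaining at least 500 mL of solvent.
3. Concentrate the pooled 4000 mL to 220 mL.
4. Neutralize with ammonium hydroxide and dilute into medium. The poplar recipe uses 44.3 mM pHBA and 50 mM glucose.
5. Feed in steps at pH 7, initially keeping culture pHBA below about 20 mM.

This is laborious, leaves some acetate and has no established conversion advantage at equal strength. Keep the oil if it performs like pure substrate, and dilute if that gives enough product. Otherwise, try the alternative, confirming recovery from willow at small scale first.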